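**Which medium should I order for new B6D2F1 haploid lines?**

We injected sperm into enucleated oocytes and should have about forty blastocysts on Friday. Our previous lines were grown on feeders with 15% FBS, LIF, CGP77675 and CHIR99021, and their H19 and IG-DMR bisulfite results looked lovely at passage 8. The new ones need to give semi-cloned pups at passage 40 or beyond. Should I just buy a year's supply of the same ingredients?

Keep the inhibitors and LIF throughout, but switch to serum-free N2B27 after the first or second passage. Both media need 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF, and the cells stay on feeders.

Do plate Friday's embryos in your 15% FBS medium, because outgrowths begun without it won't passage. Staying in it is the trouble: both imprints fade over time and you get fewer pups, even when passage 8 looks excellent. The evidence comes from only a few lines, so repeat your bisulfite assays before those late injections.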